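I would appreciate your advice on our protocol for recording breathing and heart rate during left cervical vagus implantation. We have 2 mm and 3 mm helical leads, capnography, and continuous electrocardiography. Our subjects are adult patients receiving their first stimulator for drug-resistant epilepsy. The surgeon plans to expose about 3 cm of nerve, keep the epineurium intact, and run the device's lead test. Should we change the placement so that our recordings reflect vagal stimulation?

Keep the placement as planned. The case for dissecting further arises in rhesus macaques, whose cervical sympathetic trunk commonly travels beside the vagus and may share its outer covering. A cuff around the intact bundle can then activate both and speed up the heart, so the nerves must be parted beforehand.

Your subjects are people. The human trunk normally lies behind the carotid sheath, away from the segment being cuffed. Opening the epineurium to search for it would add a risk of nerve injury, including vocal cord weakness, without improving your recordings.

Have the surgeon identify the vagus between the carotid artery and the internal jugular vein and free it with its covering and blood supply preserved. Select the helix that fits, place the contacts and anchor, and leave a strain-relief loop. Run the manufacturer's lead test while the anesthetist watches for bradycardia, and close when the usual criteria are met. For your study, mark when stimulation starts and stops, note the anesthetic and ventilation mode, and compare each recording with its preceding baseline.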